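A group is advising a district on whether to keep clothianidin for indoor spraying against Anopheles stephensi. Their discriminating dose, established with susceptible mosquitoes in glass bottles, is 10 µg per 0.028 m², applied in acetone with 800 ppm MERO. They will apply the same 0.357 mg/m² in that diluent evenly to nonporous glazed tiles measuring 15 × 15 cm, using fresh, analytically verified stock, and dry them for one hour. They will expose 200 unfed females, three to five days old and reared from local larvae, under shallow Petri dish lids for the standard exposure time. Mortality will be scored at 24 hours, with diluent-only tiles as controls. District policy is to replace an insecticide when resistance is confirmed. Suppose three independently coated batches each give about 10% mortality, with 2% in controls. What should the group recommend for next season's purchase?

Ninety percent survival in three batches is far beyond sampling error, and 2% control mortality shows that handling was gentle. Verified stock rules out degraded insecticide, and the females are of the right age and feeding state. The arithmetic also holds, with about 8 µg on each tile. But survival demonstrates resistance only if the same exposure would kill susceptible mosquitoes, and that has been established only in bottles.

Does the same amount per square meter deliver the same dose to a mosquito? A bottle is coated all over, so she touches insecticide wherever she lands. Under a lid 9 cm wide and 1 cm deep, only about 40% of the surface is treated, and she can rest on the plastic. The shallow space encourages contact without guaranteeing it.

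The deposit itself is also tiny. Spread evenly, 0.357 mg/m² of clothianidin would average less than a nanometer thick, whereas walls are sprayed at roughly 200 to 300 mg/m². Glaze should prevent it from soaking away, but uptake still depends on whether it stays dissolved in the MERO film or is left adsorbed or crystallized on the surface. Matching 800 ppm does not even ensure the same amount of oil per area, since that depends on the volume applied. Glaze may behave much like glass, but a discriminating dose has only a modest margin above what kills susceptible insects, so a severalfold drop in uptake could leave many alive.

That shortfall would recur in every batch, and diluent-only tiles could not reveal it. I therefore cannot distinguish strong resistance from weak exposure. Resistance is quite possible, but declaring it could make the district abandon one of its few effective insecticides.

I would recommend against replacing clothianidin on these data, and hold the order until local females have been tested in the validated bottle assay alongside a susceptible strain. If the susceptible strain dies and local mortality remains below 90%, they should replace it. If both are killed, they should buy it again.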